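A marker can seem to belong to one kind of cell simply because nobody examined the others. I've been reading about rat fat cells reprogrammed toward myelin-making cells. The identity marker O4 appears with the factor Sox10 alone, without full conversion, so counting it mixes incomplete cells with real successes. A second identifier is needed.

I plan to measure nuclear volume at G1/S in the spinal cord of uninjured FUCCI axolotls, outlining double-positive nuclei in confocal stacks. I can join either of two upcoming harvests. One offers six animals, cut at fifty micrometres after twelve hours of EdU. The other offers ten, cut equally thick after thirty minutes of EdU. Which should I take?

I too would be selecting by one sign, and averaging over whatever shares it. Double fluorescence is my O4. If it includes nuclei that have already replicated, which are generally larger, I'll overestimate volume at G1/S.

And axolotl FUCCI can be double-positive a second time, from G2/M through mitosis. Other labs get mixed results, so I need to check. Thirty minutes would label neither group appreciably, whereas twelve hours spans G2 plus mitosis, about nine. I'll take the six animals, confirm that mitoses are labelled and mVenus-only nuclei essentially aren't, and discard labelled double-positives as G2/M. The unlabelled ones are my G1/S nuclei to measure.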